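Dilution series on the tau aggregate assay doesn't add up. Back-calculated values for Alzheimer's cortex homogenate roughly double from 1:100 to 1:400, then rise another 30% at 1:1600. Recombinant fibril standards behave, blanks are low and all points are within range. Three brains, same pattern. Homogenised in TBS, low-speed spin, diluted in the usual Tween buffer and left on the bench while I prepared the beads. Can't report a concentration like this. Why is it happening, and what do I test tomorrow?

Most likely something in the homogenate is suppressing the signal and being diluted out. Soluble tau competing for antibody is my first suspect, followed by lipids and other matrix components. The shrinking rise suggests you're nearing a plateau. The other possibility is that clumps disperse in Tween on the bench, creating more detectable particles.

Tomorrow, run twofold dilutions from 1:100 to 1:12,800 in low-binding tubes, preparing the beads first. Compare fresh dilutions with ones left for your usual bench time, each with and without Tween, matching final Tween in the wells. Also spike a mid-range fibril standard into 1:100, 1:400 and 1:1600 homogenate, and separately into buffer containing tau monomer at your samples' total tau concentrations.

Spike recovery that improves with dilution confirms suppression. If monomer reproduces it, dilute further or use more capture beads, and wash before adding detector. If it doesn't, try 1% BSA or a commercial sample diluent. Good recovery with a time or Tween effect points to dispersal, so standardise mixing and timing. Avoid a harder spin, which could pellet your aggregates.

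Report fibril equivalents where at least three consecutive dilutions agree within 20%. If there is no plateau within range, compare relative signals at one fixed dilution and matched total protein.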